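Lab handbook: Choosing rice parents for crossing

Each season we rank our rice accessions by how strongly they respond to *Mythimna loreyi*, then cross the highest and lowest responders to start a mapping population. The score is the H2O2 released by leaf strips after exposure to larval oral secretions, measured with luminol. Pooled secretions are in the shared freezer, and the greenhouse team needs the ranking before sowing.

1. Dialyze the pool through a 3.5 kDa cut-off membrane before scoring anything. Crude secretions dim luminol even at 1:500, so responsive accessions can appear inactive. Heating is unlikely to fix this, and diluting sacrifices elicitor.
2. Treat rested strips with the retained fraction at 1:100, because it keeps elicitor activity.
3. Measure beforehand and at one, three and five hours beside water controls, since the response unfolds over hours.
4. Rank accessions by their rise above controls. Label this a response to large elicitors, because small ones may have been lost.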